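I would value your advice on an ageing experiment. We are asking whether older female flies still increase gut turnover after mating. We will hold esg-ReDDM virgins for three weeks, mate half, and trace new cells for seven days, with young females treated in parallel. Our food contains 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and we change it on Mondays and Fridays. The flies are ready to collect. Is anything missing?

Your main risk is the long spell in virgin vials. Microbial slime can form there even with both preservatives, possibly because larvae are absent. It accelerates turnover in unmated controls, so you could mistake a masked response for one lost with age.

1. Before collecting the cohort, keep spare virgins at the planned density, temperatures and transfer schedule. Check daily for a sticky sheen.
2. If one develops, use 3 g/L Nipagin throughout, for every age and mating group, with solvent matched. The dose has not been formally optimised, so establish that it keeps food clean and leaves survival and fecundity intact. It may also shift the microbiota.
3. Change everyone's food at intervals of one or two days.
4. Score each outgoing vial, exclude slimy ones under a rule written in advance, and list exclusions for each group.
5. Add phospho-histone H3 counts at fixed times after mating, and calculate mated/virgin ratios within each age from vial means.

Young virgins should show few new enterocytes after seven days. Ageing itself raises proliferation, so also keep old females on your original regime to see how much of their baseline depends on housing.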